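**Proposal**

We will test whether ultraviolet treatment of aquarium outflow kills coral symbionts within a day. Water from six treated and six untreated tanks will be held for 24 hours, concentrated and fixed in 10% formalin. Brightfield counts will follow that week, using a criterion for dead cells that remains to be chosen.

**Review**

The criterion must work after a lethal processing step. That excludes fewer methods than one might think, since a sturdy feature can outlast general damage. One protein complex grips RNA even through a detergent assumed to remove all indirect binders. Here the threat is formalin, and retreating to morphology would probably count intact corpses as survivors, understating the kill.

I recommend trypan blue. Limited evidence indicates that Symbiodiniaceae alive at fixation still exclude it, for unknown reasons. Stain at 0.16% for five minutes, scoring golden-brown cells as alive at fixation and blue cells as dead. Unstained cells may still be unable to divide. Validate the scoring with healthy and heat-killed cells, fixed and stored alongside the samples, which should separate by colour.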